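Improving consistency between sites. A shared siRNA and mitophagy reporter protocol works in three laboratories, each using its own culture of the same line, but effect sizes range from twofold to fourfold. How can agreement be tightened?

I would standardise the analysis first, since gating and background subtraction readily shift fold changes. Have all three sites analyse the same raw files, then agree one pipeline. Compare absolute values too, because a small baseline difference can double a ratio.

If the spread persists, distribute one authenticated, mycoplasma-free reporter bank and use it within ten passages. Share siRNA, serum and inducer lots, and fix seeding density and timing. Run local and common cells side by side in three independent experiments, measuring knockdown and including non-targeting, inducer and bafilomycin controls.

Convergence with common cells implicates culture drift, while unequal knockdown calls for local transfection optimisation. If differences remain, normalise to the shared positive control and include site in the statistical model. Twofold to fourfold is already respectable replication.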